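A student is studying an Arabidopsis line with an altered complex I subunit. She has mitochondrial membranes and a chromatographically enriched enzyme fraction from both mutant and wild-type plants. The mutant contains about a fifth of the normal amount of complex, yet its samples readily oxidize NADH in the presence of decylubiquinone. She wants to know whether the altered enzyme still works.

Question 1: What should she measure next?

She should measure rates with 200 µM deamino-NADH, with and without piericidin A. Plant alternative dehydrogenases (NDH2) barely use this donor, but with NADH they can mimic active, inhibitor-resistant complex I.

Question 2: Is the enriched fraction exempt?

No. Yarrowia NDH2 can persist variably through two columns. Carryover in her fraction is unknown, so she should compare both donors.

Question 3: Should she multiply the mutant's rate by five?

She should do so only if its deamino-NADH rate clearly exceeds that of inhibited wild type. Otherwise she is multiplying background and inventing residual activity.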